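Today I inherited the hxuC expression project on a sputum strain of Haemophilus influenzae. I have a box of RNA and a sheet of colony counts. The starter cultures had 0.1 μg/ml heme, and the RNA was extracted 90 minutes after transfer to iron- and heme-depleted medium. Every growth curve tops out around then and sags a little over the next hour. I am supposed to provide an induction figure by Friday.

That sag bothers me. I could argue that the harvest came first, but heme-starved cells can give unusable RNA while their numbers are still peaking. A shallow decline doesn't tell me the scatter will be small, so I can't trust this box yet.

I'll regrow the starters with about 2 μg/ml heme alongside the old concentration, count through 150 minutes, and compare RNA and hxuC yields across independent cultures. That dose is only a first guess for this strain. The figure must wait until viability holds and the replicates agree.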